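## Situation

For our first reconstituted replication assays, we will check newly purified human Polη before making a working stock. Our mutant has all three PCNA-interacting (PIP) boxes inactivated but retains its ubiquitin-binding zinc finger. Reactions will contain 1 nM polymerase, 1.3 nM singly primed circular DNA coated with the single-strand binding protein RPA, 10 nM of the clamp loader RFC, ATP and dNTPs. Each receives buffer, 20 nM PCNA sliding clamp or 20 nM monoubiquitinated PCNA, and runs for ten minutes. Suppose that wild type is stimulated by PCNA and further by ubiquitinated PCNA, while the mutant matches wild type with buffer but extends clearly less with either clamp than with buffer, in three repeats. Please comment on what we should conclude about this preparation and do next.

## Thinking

The odd part is that the mutant gets worse with a clamp, when we might have expected it simply to ignore one. Could the protein be damaged? It matches wild type with buffer, on the same RPA-coated template and at only 1 nM, so a largely inactive preparation fits poorly. A nuclease or general inhibitor brought in with it should have hurt that reaction too. Could the clamps be bad? Both stimulate wild type, and both would have to carry something whose harm shows only with the mutant. That is possible, but let's see whether we need it.

Think about what happens to a primer end. With buffer, RFC is present but has no clamp to load, and the polymerase can get on and off the junction fairly freely. Add PCNA, and we have ATP, roughly eight loaders and fifteen clamps per template. RFC carrying a clamp binds precisely the junction that the polymerase needs, and the loaded ring cannot slide off the end of a circle. Wild type can grip that ring through its PIP boxes and gain access. The mutant has lost that grip, and now faces competition for the primer from a loader and clamp that outnumber it. So buffer is not a floor, and falling below it is a reasonable consequence of the intended mutations.

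Shouldn't the zinc finger rescue it on ubiquitinated PCNA? Not necessarily. From what I know of these domains, their binding to ubiquitin is weak, in the micromolar range or worse, and we are working at nanomolar concentrations. That contact can strengthen an interaction anchored by PIP boxes without being able to replace it. The missing rescue therefore doesn't show that the finger is misfolded, although this assay doesn't prove it functional either.

I'm fairly confident that we have an active polymerase that cannot use PCNA productively, as designed. Obstruction at the primer is my best explanation for the inhibition, though we haven't demonstrated it, and accepting the preparation doesn't depend on doing so. Let's make the working stock and start the replication assays.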